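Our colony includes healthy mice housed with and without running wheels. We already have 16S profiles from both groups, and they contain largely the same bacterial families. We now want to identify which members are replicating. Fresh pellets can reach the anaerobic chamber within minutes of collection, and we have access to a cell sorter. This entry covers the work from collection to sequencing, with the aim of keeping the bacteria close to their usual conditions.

Stay anaerobic until fixation.

1. **Disperse feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.** Reduced buffer protects oxygen-sensitive cells.

2. **Spin at 700 × g for one minute, then spin the upper liquid at 6,000 × g for three minutes.** This removes debris and then pellets bacteria. Keep the supernatant.

3. **Mix that supernatant 1:1 with autoclaved, reduced brain heart infusion containing hemin.** This step decides whether there will be anything to sort. Although straight supernatant looks closest to the gut, it yields essentially no labeled cells, probably because it cannot sustain replication. Half broth restores labeling to about the pure-broth level while retaining fecal material.

4. **Wash and resuspend cells in reduced PBS, then dilute 1:10 into the mixture.** Prepare a no-EdU tube to measure background and a pure-broth tube to check the medium, since the recipe has support from only one laboratory.

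5. **Incubate with 20 µM EdU for three hours at 37°C.** This thymidine analogue marks new DNA. Shorter incubations weaken labeling, and more EdU adds little.

6. **Fix in 40% ethanol, click with 5 µM far-red azide, wash, and add SYBR Green.** Treat controls identically. The azide reveals EdU, while SYBR Green identifies cells.

7. **Divide positives by all DNA-stained cells and subtract the no-EdU fraction.** If only pure broth labels, revisit step 3 before troubleshooting the chemistry.

8. **Book time equal to target count ÷ (labeled fraction × event rate × recovery), then sort.** Use a measured fraction, because cohorts differ.

9. **Sequence the starting community, incubated community, positives and sheath fluid.** Compare positives with the incubated community, because handling shifts composition. Sheath fluid reveals contaminants.

10. **Report replication potential in this medium.** Broth departs from gut conditions, and the assay favors abundant, fast growers. Some Bacteroides and Akkermansia grow without labeling, so confirm that a taxon can label before interpreting its absence.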